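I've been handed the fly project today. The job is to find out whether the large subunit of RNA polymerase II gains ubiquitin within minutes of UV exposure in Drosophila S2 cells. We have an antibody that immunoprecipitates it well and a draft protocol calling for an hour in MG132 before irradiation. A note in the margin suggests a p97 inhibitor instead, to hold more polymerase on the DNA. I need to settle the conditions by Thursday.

Either pretreatment could erase the burst I'm after, probably by tying up free ubiquitin before irradiation. I could end up holding more polymerase on chromatin with less ubiquitin attached. So I'll begin drug-free, with early harvests, denaturing lysis and nuclease.

The evidence comes from human cells and isn't consistent across labs, so I'll test pretreated flasks alongside, each with a no-UV partner. My readout will be ubiquitin per recovered polymerase, relative to no-UV vehicle. If pretreatment lowers it, I'll check another induced substrate and free ubiquitin, and leave the drugs out.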